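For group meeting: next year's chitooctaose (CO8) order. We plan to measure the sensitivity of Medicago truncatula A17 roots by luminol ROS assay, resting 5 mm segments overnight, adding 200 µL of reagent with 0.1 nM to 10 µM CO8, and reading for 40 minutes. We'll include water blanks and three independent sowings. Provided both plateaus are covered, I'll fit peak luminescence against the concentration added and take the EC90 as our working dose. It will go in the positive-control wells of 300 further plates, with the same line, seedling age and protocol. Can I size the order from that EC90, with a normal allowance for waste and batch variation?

Is the concentration added the same as the concentration at the receptor? Possibly not. Root chitinases can cut CO8, and some may stick to tissue or plastic. Does that spoil the order? I don't think so. The titration and the later plates share the line, age, segment size, volume and protocol. Any such losses are already built into the fitted dose. They would matter for a binding constant, but the order only needs the amount pipetted.

Could the curve itself mislead me? Peak luminescence can level off because of the detection chemistry as well as the plant. Again, the positive controls use that same readout. CO8 has limited solubility in water, but the top dose is only about 16 µg per mL, and I expect a properly prepared stock to cope. Requiring both plateaus guards against extrapolation. Water blanks account for the response to handling.

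What about variation over a year? An EC90 is less precisely estimated than an EC50, but three sowings will give a rough measure of its spread. The response is also fairly flat there, so modest changes in sensitivity should still leave a clear positive signal. I see no systematic difference between the calibration and its use that a normal allowance would miss.

How much material does that mean? Fully acetylated CO8 weighs about 1,643 g per mole. A 200 µL well therefore takes about 0.33 µg for each micromolar of working concentration. Across 300 plates, that is about 0.1 mg per micromolar for each control well on a plate. For illustration, eight control wells per plate at 1 µM would use about 0.8 mg.

Yes, I am confident you can size the order from the measured EC90. Multiply it out, add your usual allowance for waste and batch variation, and round up to the next pack size.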